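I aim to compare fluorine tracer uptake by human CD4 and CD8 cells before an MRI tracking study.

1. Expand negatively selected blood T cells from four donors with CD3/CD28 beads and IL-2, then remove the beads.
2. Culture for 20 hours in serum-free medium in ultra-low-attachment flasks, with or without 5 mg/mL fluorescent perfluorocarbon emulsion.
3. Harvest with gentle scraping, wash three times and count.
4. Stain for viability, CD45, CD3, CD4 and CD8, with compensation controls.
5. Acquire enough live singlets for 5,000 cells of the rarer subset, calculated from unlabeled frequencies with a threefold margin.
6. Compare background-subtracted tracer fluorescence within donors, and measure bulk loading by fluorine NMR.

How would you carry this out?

The first thing I would weigh is free tracer against what the cells retain. At 5 mg/mL, each milliliter holds roughly 10^20 fluorine atoms, while a million T cells might take up roughly 10^17 to 10^18. The washes must therefore clear a hundredfold to thousandfold excess, and perfluorocarbon is dense enough to sediment. However, a typical droplet under 200 nm moves only a millimeter or two during an ordinary cell spin. Even with 5 percent carryover each time, three washes after the harvest spin should leave free tracer well below the cellular signal, provided the emulsion remains dispersed.

Depletion is unlikely for the same reason: the cells consume perhaps 1 percent of the supply, so the subsets will not compete for it. Monocytes can take up far more tracer per cell and distort bulk NMR, but negative selection followed by T cell expansion should leave very few. Selective loss at harvest also seems unlikely, since T cells barely adhere to these flasks and scraping recovers those that do.

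Twenty hours without serum could cost some viability or shift the subset ratio, but you exclude dead cells and have a threefold acquisition margin. If the rarer subset is 10 percent, you would collect 150,000 live singlets, which is easily achieved. NMR needs more material, though a few million cells should suffice. Subtracting each subset's own unlabeled background handles differences in autofluorescence. Larger cells may carry more tracer, but that is a real contribution to the loading that matters for MRI.

I would go ahead as planned, reading fluorescence as relative cell-associated tracer in CD4 and CD8 cells and NMR as the average loading of the mixed population. I am fairly confident that none of these risks is large enough to justify changing the protocol.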